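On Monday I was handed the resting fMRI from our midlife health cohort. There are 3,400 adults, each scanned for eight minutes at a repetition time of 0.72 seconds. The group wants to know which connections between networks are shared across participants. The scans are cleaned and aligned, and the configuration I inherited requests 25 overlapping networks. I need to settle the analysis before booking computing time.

The number of modes matters most. Having fewer edges sounds safer, but 25 modes would force distinct subcomponents to share time courses, probably creating spurious edges that differ between people. Stochastic PROFUMO at 100–150 keeps the broad networks and adds overlapping subcomponents, so I expect sparser, much more consistent connectivity.

I'll fit 25, 100 and 150 modes, then count the non-empty, non-artefactual ones at group and subject level. Classic PROFUMO can collapse to around 40, and I can't rely on the newer version alone. I'll therefore use everyone, skip subject-level SVD reduction, and smooth to about 5 mm FWHM uniformly across cortex and subcortex. Subject-to-group map correlations under 0.1 will flag noise, and those over 0.99 will flag reversion to the prior.

Next I'll match maps one to one across fits. Those matching the 25 are primary and the remainder are secondary. Both stay in, along with the edges between them. I'll calculate Tikhonov-regularised partial correlations, starting at 0.01, take z = atanh(r), and correlate upper triangles between participants.

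To test for merging, I'll weight each person's data by a coarse map, reduce to five components by subject and then group PCA, and run temporal ICA on the concatenated time courses. Most subcomponents should correlate best with modes from the larger fit, though it does offer more candidates. I'll repeat this after regressing out the other coarse time courses. A swing toward the coarse fit would suggest that secondary modes carry activity shared between networks.

I'll pick the final size by cross-validated prediction of age, which our main analysis doesn't use. Agreement alone can't decide, because shrinkage toward the group prior may inflate it by an unknown amount. I'll also recompute connectivity from time courses regressed without that prior and check that split halves still identify individuals. I have no grounds to expect further gains beyond 150.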